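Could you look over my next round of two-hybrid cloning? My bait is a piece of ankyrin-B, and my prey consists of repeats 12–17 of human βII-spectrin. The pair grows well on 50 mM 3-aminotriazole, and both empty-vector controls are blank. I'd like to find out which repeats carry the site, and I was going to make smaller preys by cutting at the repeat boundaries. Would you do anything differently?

Your plan is sound. Boundary cuts mislead when a retained domain contains something that suppresses binding, as the first helix of the second calponin-homology domain can in N-terminal β-spectrin preys. Your fragment contains neither calponin-homology domain and already interacts strongly, so there is no reason to start inside a fold.

Cut between repeats as proposed, making overlapping sets of two or three so that every junction survives in some construct. Check expression, compare the preys on the same 3-aminotriazole series, and take the smallest strong positive forward.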